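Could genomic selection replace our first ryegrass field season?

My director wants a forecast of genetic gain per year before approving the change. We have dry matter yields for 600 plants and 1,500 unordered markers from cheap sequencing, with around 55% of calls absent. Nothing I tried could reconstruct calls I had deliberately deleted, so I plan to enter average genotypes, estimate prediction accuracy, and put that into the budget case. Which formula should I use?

Use annual gain = i × r × σA / L, where i is selection intensity, r is accuracy, σA is the additive genetic standard deviation and L is years per cycle. But your plan could understate r and sink a worthwhile scheme.

Failure to reconstruct deleted calls, even a median R² around zero, doesn't disqualify an imputer for yield prediction. The model pools relationship information over many markers, and averages wash some of it out. Sparse data like yours tend to give both the worst reconstruction and the biggest improvement over averages.

Keep markers missing in up to about 70% of plants. Fill them by iterated random forest regression on the other markers, using all plants, no yields and continuous dosages. Expectation maximization is a quicker fallback. Then cross-validate yield predictions against your average-filled version, reusing the same repeated splits. Work within populations so that structure doesn't flatter the forecast.

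Divide the better version's predictive correlation by the square root of the heritability of your yield records to approximate r. Budget only for improvement you actually measure, because the evidence is from cereals and yours could be nil.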